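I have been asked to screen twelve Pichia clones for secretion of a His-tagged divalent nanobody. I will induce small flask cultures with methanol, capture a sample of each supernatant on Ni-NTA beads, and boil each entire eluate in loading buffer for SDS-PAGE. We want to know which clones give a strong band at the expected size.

Methanol induction, a secreted nanobody and nickel beads together remind me of the yellow pigment that can stay through an imidazole wash. It matters when someone needs pigment-free protein and takes a clean gel as evidence of having it. For that kind of prep, I would wash the resin with 20 column volumes of 1% lauryldimethylamine N-oxide and follow with 30 of plain buffer.

Here, though, every eluate goes entirely into loading buffer. Nothing is headed for a spectrophotometer or being saved as a reagent. I need only the position and intensity of each band, and both are readable whether or not the sample is yellow. Two more washes on twelve tubes would not change which clone I choose.

What does need care is making the lanes comparable. I will use equal supernatant and bead volumes, do the normal 20 mM imidazole wash, and elute in equal volumes with 300 mM imidazole. Then I will run the samples beside a ladder and keep the clones with the strongest bands of the right size.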